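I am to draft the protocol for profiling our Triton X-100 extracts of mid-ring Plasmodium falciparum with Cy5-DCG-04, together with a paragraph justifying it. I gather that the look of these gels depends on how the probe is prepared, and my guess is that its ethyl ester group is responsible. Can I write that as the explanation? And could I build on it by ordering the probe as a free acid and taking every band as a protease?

I can be firm about the effect. In these extracts, the ordinary ester probe labels several proteins besides the few active cysteine proteases, and ALLN does not block those extra bands. Exposing the probe to dilute NaOH beforehand gives a more specific pattern.

I cannot be equally firm about the cause. Base hydrolyses esters, so loss of that group is the best guess, but destruction of a reactive impurity would produce the same improvement. My paragraph will say, "Base pretreatment increases labelling specificity, probably through hydrolysis of the ethyl ester."

That also answers my second question. A purchased acid might work well, but an unproven mechanism cannot guarantee that all its bands are proteases. It would still need an inhibitor control, and the NaOH step already helps whichever explanation is right.

So my protocol will specify 1 h in 10 mM NaOH and 10% DMSO, followed by labelling at 1 µM for 1 h at room temperature and pH 5.5. I'll include a portion preincubated with 10 µM ALLN for 30 min and report only the bands it eliminates.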